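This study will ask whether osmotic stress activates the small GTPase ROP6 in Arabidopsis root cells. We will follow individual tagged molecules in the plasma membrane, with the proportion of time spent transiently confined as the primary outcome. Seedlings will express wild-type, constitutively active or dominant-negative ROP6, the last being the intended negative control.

Conventionally the dominant negative's value is subtracted as background, but this can erase real activation. In EGF-stimulated human SW48 cells, inactive KRAS S17N is confined more than its wild-type or oncogenic counterparts. Since reports from different groups conflict, and plants may behave differently, we will first compare our three lines at matched expression, in about 20 cells each, before and after stress. If the dominant negative clearly exceeds untreated wild-type, we will use untreated wild-type as the baseline and confirm activation by pulling down GTP-bound ROP6.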